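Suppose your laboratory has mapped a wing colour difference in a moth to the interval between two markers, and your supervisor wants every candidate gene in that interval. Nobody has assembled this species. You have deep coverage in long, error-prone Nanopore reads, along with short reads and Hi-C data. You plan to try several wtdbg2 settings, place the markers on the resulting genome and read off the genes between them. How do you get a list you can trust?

Most of you would rank the runs and delete all but the winner. They share reads and software, so what could the losers add? Well, wtdbg2 finds overlaps through short seeds, and it can take those seeds as written or collapse each run of identical bases first. The two kinds probably find different overlaps. The assemblies can therefore fail in different places, and your colour gene might be intact only in the one you deleted.

Begin by making both. Use `-x ont -p 0 -k 17` for ordinary k-mers and `-x ont -p 19 -k 0` for homopolymer-compressed ones. Try `-L 15000`, and reduce that length cutoff if it costs too much depth.

Now comes the part to remember. Score both with the same BUSCO settings, and ask which genes each contains. If you search 1,000 genes and 30 are complete only in the loser, you could gain up to about three percentage points, however close the totals look. Align the assemblies too, looking for contigs that cross the other's gaps. With no extra genes and no extra joins, you can keep your winner.

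If they do complement each other, give them to quickmerge. The more complete one is the query, `-ml` starts at 10000, and `-l` sits near the other's N50. Some genes may fail to carry over.

Judge the product against both parents at equal polish. Wrong joins raise N50 too, so demand better completeness as well, with a sensible length and hardly more duplication. Support for this approach is narrow, so try Flye as well, which may win outright.

Next, polish three times with Racon and three times with Pilon, and purge haplotigs according to your own depth histogram. Check for absent or repeated content with short-read k-mers, scaffold with Hi-C, and fix the misjoins its map reveals. Now place your markers and list your candidates.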